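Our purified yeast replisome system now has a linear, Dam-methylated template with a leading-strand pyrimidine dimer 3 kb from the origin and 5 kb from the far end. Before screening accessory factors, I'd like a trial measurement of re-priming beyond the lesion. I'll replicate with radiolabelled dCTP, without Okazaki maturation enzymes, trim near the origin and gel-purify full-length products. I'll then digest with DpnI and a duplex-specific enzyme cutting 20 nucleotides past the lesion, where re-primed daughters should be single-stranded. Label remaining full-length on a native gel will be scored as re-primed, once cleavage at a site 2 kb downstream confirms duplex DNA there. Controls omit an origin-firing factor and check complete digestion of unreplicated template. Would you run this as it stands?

The assay treats resistance at the +20 site, combined with cleavage 2 kb downstream, as evidence of re-priming. It works only if other labelled molecules rarely give that pattern.

Unreplicated template labelled by repair-like synthesis should be destroyed by DpnI, and the controls test both this and origin dependence. Forks stalled near the lesion remain branched and should be largely removed by gel purification. If the helicase instead runs to the end without re-priming, the leading daughter carries a labelled 3 kb duplex and a 5 kb single-stranded tail. It resists the first cut but also resists the downstream cut, so the confirmation excludes it, provided that it is applied to the resistant material. Direct lesion bypass gives duplex at +20 and is correctly removed.

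Every completed fork also produces a lagging-strand daughter, which is full-length, labelled and hemimethylated. Its removal depends entirely on cleavage at +20. Without maturation enzymes, however, its new strand is a series of unjoined Okazaki fragments, with RNA primers, nicks and possibly gaps or flaps at the junctions. A junction overlapping the recognition site can block cleavage. The same molecule will usually be ordinary duplex 2 kb downstream, so it passes both tests for re-priming.

The size of this background can be roughly estimated. If junctions occur every 200 to 500 nucleotides and each compromises 10 to 20, then about 2 to 10% of lagging daughters could escape. The true figure is unmeasured, but re-priming may itself be rare, so this could account for much or all of the signal. Complete digestion of unreplicated template cannot exclude it, because that DNA has no junctions, and omitting a firing factor removes the background along with the signal. Accessory factors that alter lagging-strand priming could then appear as hits.

The trial should therefore not be run as it stands. It should include a lesion-free template taken through the identical procedure, to estimate resistance that arises without damage. Because uncoupling at the lesion may itself change Okazaki spacing, the resistant, downstream-cleavable material should also be assigned to a daughter, for example by strand-specific probing for nascent leading strand beyond the lesion. Only lesion-dependent signal belonging to the leading daughter should be scored as re-priming.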